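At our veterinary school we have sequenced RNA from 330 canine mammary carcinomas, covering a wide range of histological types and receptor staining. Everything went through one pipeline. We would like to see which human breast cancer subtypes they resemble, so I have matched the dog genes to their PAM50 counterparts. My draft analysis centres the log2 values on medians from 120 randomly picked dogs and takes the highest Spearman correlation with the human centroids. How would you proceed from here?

Build your final reference by averaging the subtype means equally, using all 330 dogs. Medians from a random pick vary slightly, which is enough to relabel tumours that sit between two centroids. Picking more dogs helps only partly.

1. Use your draft analysis to label every tumour provisionally.
2. Within each label, average each gene's original log2 values.
3. For each gene, sum those means and divide by the number of classes included. Leave out Normal-like if it is sparse.
4. Subtract this reference from the original values and repeat the Spearman assignment.

A few misplaced tumours scarcely affect the class means, and the commonest class cannot dominate. Do not build this reference if a major subtype is missing, however.

In human RNA-seq data, expect disagreement between runs to drop from roughly 5% to roughly 1%. The benefit in dogs is uncertain, so repeat the whole procedure from ten random picks, compare pairwise agreement before and after recentring, and flag unstable or nearly tied tumours. A consistent resemblance to a human centroid does not prove shared biology.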